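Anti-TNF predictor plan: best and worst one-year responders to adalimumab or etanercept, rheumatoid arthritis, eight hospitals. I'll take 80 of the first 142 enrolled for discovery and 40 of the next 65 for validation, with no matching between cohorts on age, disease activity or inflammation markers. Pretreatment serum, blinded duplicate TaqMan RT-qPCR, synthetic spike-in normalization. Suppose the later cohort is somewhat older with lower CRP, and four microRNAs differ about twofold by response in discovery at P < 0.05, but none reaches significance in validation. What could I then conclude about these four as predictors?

If this ended in a wrong answer with clean duplicates and spike-ins, I would look first at how the four were selected, because those controls only check the measurement. Every hundred uninformative microRNAs screened yields about five at P < 0.05, and the winners' effects are inflated. Unless you tested a short, prespecified list, chance could readily supply all four. Validation is also small. With 20 patients per response group, a true difference of half a standard deviation would be detected only roughly a third of the time, so a modest association could be missed.

The older age and lower CRP of the later cohort could matter, but responders are compared with nonresponders within each cohort, so a general shift in microRNA levels cancels. To erase four real twofold differences, the associations would have to depend steeply on age or inflammation, or largely reflect them in the first place. That is unlikely to be the main explanation for a moderate shift within the same recruitment stream. A useful predictor would also need to survive such ordinary variation.

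Spike-ins cannot see hemolysis or platelet release before extraction, either. Across eight hospitals these could add noise, but creating the discovery signal would require handling to track response a year later. Checking response by site and a hemolysis index, such as miR-451a relative to miR-23a, should be enough to assess that.

You could conclude that the four failed independent validation and are not supported as predictors of anti-TNF response. The likeliest explanation is chance or overestimated discovery effects, although smaller real associations remain possible. Report the validation fold changes with confidence intervals: those excluding twofold argue against the original effect size, while wide ones leave it unresolved. Adjustment for age, CRP and drug is a reasonable exploratory analysis, but the cohort differences would not justify setting the failed validation aside.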